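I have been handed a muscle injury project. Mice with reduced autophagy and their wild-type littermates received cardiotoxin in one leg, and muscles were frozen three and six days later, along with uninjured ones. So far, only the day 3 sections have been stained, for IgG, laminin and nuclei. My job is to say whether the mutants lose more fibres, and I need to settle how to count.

I should score IgG-positive fibres as leaky rather than necrotic whenever they have normal size and shape, peripheral nuclei and no surrounding infiltrate. With autophagy reduced, fibres across most of a section can admit IgG, even internalise dystrophin, and apparently live, so counting every positive could inflate death in the mutants alone. I'll score whole sections blind, judging size against each genotype's uninjured muscle.

Evidence for survival is thin, so I'll check that region at day 6. Full-sized, IgG-negative fibres with peripheral nuclei would support recovery, while small, centrally nucleated ones would indicate replacement.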